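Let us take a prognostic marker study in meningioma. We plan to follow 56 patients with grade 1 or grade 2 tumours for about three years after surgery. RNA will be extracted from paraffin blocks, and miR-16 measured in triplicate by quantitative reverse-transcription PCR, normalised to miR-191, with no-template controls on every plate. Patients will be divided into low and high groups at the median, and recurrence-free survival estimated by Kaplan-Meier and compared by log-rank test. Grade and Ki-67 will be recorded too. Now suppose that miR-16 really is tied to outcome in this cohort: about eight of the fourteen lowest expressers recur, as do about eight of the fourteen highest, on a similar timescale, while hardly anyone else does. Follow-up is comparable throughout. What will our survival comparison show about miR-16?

I'll start by working out where the recurrences land. With 56 patients, the median gives me two groups of 28. The low group contains the fourteen lowest expressers, with about eight recurrences, and fourteen middling patients with almost none. The high group contains the fourteen highest, also with about eight recurrences, and the other fourteen middling patients. That leaves about 8 of 28, or 29%, recurring on each side.

Does the choice of cut matter enough to change the conclusion? With a steadily rising or falling risk, a median split would mainly cost me some power. Here the relationship is U-shaped, with about 57% recurring at either extreme and almost nobody in the middle, so the split cancels the whole effect. Timing and follow-up are similar, which leaves the log-rank test nothing else to detect. More patients would not help.

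Could I just move the threshold? Cutting at the lowest quartile gives roughly 8 of 14 against 8 of 42, which might reach significance, but it would misleadingly suggest that only low expression is harmful. Cutting at the highest quartile would tell the opposite story. A Cox model with a single linear miR-16 term would probably also show little, because the two ends pull against each other.

So I expect two nearly overlapping Kaplan-Meier curves, each ending at roughly 70% recurrence-free survival, with a hazard ratio near 1 and a non-significant log-rank test. The comparison will make miR-16 look unrelated to outcome despite a strong association. I would prespecify a Cox model that allows curvature, using a quadratic term or a three-knot spline on normalised log expression, and display the lowest quartile, middle half and highest quartile separately. With only about sixteen events, I would keep adjustment for grade and Ki-67 sparing.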